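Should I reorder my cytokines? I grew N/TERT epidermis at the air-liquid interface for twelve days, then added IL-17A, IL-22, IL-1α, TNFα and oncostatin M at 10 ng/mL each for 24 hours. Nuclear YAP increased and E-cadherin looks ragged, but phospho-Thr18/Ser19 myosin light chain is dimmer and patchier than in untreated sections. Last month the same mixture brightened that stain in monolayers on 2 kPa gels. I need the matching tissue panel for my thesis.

Hold off, because a decrease is the expected tissue response. These cytokines can move myosin phosphorylation in opposite directions in the two models. A 2 kPa monolayer still pulls on matrix adhesions, while your spinous and granular cells rely on junctions that inflammation weakens. That is a plausible, unproven reason for the difference. Nuclear YAP and ragged E-cadherin occur in both models, so neither promises brighter myosin staining.

Verify the mixture by measuring CCL20 or IL-36γ induction and treating monolayers from the same aliquot. If the markers rise and the monolayers brighten, stimulation worked.

Then stain treated and untreated sections together, adding phospho-Ser19, which should also fall. Subtract background, average across the epidermis and divide by the untreated tissue value. Report individual layers and outline continuity too, since the patchiness is part of the response. Check keratin 10, E-cadherin and β-catenin protein through 48 hours.

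Support for this reversal is still limited, so repeat it in independent cultures. If it holds, show both directions in your thesis and describe them as phosphorylation, since you have not measured force.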